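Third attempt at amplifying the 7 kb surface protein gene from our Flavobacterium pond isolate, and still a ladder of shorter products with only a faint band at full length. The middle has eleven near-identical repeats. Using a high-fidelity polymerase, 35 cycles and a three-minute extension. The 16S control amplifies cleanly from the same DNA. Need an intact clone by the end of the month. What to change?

The ladder most likely comes from incomplete strands annealing to the wrong repeat and being extended, so lengthen the extension and cut the cycles. Try seven minutes and 22 to 25 cycles, with 50 to 100 ng of fresh, gently extracted DNA per 50 µl. Check that DNA on a gel, because sheared template can still give a clean 16S product. Flavobacterium DNA is AT rich, so compare extension at 65 to 68 °C with your usual temperature and leave out GC enhancer.

Make sure both primers sit in unique flanking sequence, and run an annealing gradient, ideally also trying a long-range enzyme such as PrimeSTAR GXL. Rungs spaced by one repeat unit point to repeat misalignment, whereas irregular bands that vanish with hotter annealing indicate mispriming and call for new primers.

Even a faint band can be enough. Pool several reactions and gel purify the 7 kb product under blue light, but don't reamplify it, as that regenerates the ladder. Clone into a low-copy vector with expression off, using a recA strain such as NEB Stable at 30 °C. Pick small colonies as well as large ones, since deletions often grow faster. Screen by restriction digest, because colony PCR will produce the same artefact, and confirm by long-read whole-plasmid sequencing.

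Given the deadline, start a route that avoids PCR in parallel. Digest several micrograms of genomic DNA with enzymes that cut only outside the gene, purify the appropriate size fraction and ligate it into the same vector. Screen several hundred to a thousand colonies in pools with a short PCR against a unique part of the gene. If you only need the protein, synthesis with the repeats recoded is another option, but ask about turnaround today.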